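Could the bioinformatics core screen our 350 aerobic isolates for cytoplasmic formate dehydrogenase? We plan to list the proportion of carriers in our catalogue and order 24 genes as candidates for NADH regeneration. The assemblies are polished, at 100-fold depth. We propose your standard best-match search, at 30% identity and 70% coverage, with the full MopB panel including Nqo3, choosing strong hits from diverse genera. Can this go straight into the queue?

Base errors are what most clients worry about before ordering genes, but your deep, polished assemblies make those unlikely.

Our concern is the use of match strength as evidence of an intact active site. A protein missing one essential contact can still align very well. Your aerobes will commonly encode one, the cofactor-less complex I subunit Nqo3/NuoG, so the catalogue could overstate carriers and you could pay for genes whose products cannot oxidize formate.

The Nqo3 entries in our panel don't reliably divert these sequences, so we recommend examining the metal ligand in all hits, including the strongest. We would translate full genes with selenocysteine intact, align them with both families, and locate the position from a solved enzyme structure. Only those with cysteine or selenocysteine would be retained. You would receive the excluded fraction, and prevalence with and without unresolved sequences. Choose your 24 from the retained set, favouring genes beside formate dehydrogenase partners, and confirm activity by assay.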